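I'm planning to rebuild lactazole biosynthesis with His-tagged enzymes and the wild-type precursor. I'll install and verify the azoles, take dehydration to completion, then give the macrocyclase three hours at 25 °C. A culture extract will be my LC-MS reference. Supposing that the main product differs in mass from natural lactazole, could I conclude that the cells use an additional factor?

That inference assumes that finishing each stage as thoroughly as possible brings you closest to the right product. Many treatments help only within a window, beyond which unwanted processes gain ground. In mass spectrometry imaging, a little peracetic acid in the matrix coating strengthens the salicylate signal, yet a modest excess is worse than none, probably in part because the crystals grow unevenly.

Your excess would be the dehydratase's time alone with the peptide. Ring closure probably ends its opportunity under normal conditions, and postponing closure lets a normally spared site react. You would get a lighter product and start hunting for a factor that you don't need.

So no, the schedule alone would explain it. Even with native azoles in place, the dehydratase converts all five free serines, giving mainly Dha4-lactazole, 18 Da below native. If you add dehydratase and macrocyclase together after the azoles, the error reverses to 18 Da above. Include a reaction with all enzymes present from the outset at 1–2 µM, plus 10 µM compatible glutamyl tRNA, synthetase, glutamate and Mg-ATP, overnight at 25 °C. Extract the doubly charged ions at m/z 692.20, 701.20 and 710.21. The middle one should dominate and match your reference in retention and fragmentation.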